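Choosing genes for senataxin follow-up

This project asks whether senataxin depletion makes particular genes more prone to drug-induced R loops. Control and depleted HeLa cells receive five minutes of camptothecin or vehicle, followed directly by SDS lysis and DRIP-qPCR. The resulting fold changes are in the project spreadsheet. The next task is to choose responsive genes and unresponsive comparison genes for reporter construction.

Most people would rank the existing fold changes, but that could label responsive genes unresponsive. SDS converts trapped topoisomerase I into permanent nicks, which probably let nearby hybrids unwind during extraction.

1. Repeat the pulse, then rinse with PBS to remove the drug.
2. Incubate all dishes in drug-free medium for 15 minutes at 37°C before lysis, so the DNA can reseal.
3. Include immediately lysed dishes for comparison, because this interval is only a starting point.
4. Choose genes from the post-recovery ratios, since normalization cannot restore lost hybrids.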